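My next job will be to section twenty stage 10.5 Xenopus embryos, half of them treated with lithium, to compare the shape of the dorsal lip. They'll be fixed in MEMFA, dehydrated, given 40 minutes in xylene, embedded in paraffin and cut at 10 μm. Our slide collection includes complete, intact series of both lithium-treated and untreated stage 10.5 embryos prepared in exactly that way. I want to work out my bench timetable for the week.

Keep the xylene at 40 minutes, and build the timetable around that. Clearing for 12–16 hours is worth remembering when yolk-rich early Xenopus embryos cut poorly or a lab has no working schedule for them, as practical experience favours it in spite of the warnings about brittle tissue. Here, though, the same stage, treatment and processing already yield whole series with nothing missing, so I have nothing to improve. I'll fix on Monday, dehydrate, clear and embed on Wednesday, and cut all twenty on Thursday.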